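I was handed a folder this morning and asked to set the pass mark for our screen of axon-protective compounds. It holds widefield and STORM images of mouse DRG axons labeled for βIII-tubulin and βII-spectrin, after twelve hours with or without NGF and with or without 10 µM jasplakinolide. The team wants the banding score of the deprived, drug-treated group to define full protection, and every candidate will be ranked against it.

Every ranking will inherit whatever this reference hides. At this concentration, jasplakinolide maintains order over most of the axon but removes spectrin from some stretches. Deprivation itself scrambles the pattern and leaves coverage alone. With only a banding score, I could give full marks to a compound that leaves holes.

So I need two pass marks, both anchored to fed vehicle controls. I will choose isolated distal axons from tubulin images, because proximal ones may score poorly even when healthy.

For coverage, I will align the channels, threshold against background, and divide the spectrin-positive length of the tubulin centerline by its whole length. A gap counts only where tubulin is continuous and in focus.

For order, I will use 10 nm bins, average the autocorrelations of 1,900 nm segments per axon, and subtract the 95 nm trough from the 190 nm peak. I will check whether including empty segments changes anything.

The depletion rests on thin evidence, so I will size it from our fed, drug-treated group. Each candidate needs that control too, and must pass both marks.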